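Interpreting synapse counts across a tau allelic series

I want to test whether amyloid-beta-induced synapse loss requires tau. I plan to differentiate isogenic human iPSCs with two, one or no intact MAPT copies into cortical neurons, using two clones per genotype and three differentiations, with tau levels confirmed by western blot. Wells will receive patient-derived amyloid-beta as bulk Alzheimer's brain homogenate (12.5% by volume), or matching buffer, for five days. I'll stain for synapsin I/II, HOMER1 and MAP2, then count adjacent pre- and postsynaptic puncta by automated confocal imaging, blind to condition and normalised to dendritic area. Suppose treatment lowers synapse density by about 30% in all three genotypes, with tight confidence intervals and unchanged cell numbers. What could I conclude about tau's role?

The isogenic series, replicate clones and blinded counting would make the 30% loss convincing, and unchanged cell numbers argue against simple cell death. The difficulty is identifying what caused it.

Could something other than amyloid-beta be removing the synapses? At 12.5% by volume for five days, that is quite plausible. Bulk Alzheimer's homogenate contains lipids, proteases, inflammatory proteins, glutamate, debris and pathological tau, and buffer controls for none of them. Giving every genotype the same mixture does not solve this. If those components remove synapses without needing neuronal tau, all three genotypes could lose a similar amount even if the knockout were fully protected from amyloid-beta. Tight confidence intervals cannot distinguish those explanations.

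Compare mock-depleted homogenate with the same material immunodepleted of amyloid-beta in each genotype, confirming depletion by immunoassay. Control brain homogenate and add-back of purified amyloid-beta would strengthen the comparison. If depletion rescues synapses equally across genotypes, the amyloid-beta effect does not need neuronal tau. If it rescues nothing, the loss was not attributable to amyloid-beta in the first place.

As designed, you could conclude that the neurons' own tau is not required for synapse loss caused by this homogenate at this dose and duration. Whether amyloid-beta-induced synapse loss requires tau would remain unanswered.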